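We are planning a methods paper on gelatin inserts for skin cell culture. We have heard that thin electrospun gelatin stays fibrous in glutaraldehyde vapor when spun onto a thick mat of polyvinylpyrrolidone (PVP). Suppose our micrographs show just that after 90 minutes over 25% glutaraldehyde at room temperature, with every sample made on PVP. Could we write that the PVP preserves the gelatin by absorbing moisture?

You could offer that only as a candidate explanation. Backed gelatin does retain its fiber shape and diameter, while PVP collapses into a soluble film. But each image reflects the backing and the exposure together, so water uptake, mechanical anchoring and gelatin's own tolerance of brief treatment would all fit.

Separating them requires foil, which anchors without absorbing, and bare gelatin, which has neither aid. Treat all three from one spinning in separate identical jars, comparing fibers and pores before, after and once washed. Report the preserved structure plainly, and recommend trying PVP if bare mats fuse or cannot be mounted.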